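A blank mosquito gut is easily read as an uninfected one. Yet after paraformaldehyde fixation, a gut full of malaria parasites can fail to stain with one surface antibody, probably because its folded site has changed. Unfixed guts stain well.

Certain antibody fragments seem to break up HIV envelope assemblies, since microscopy finds them only on single subunits. More probably, closed assemblies conceal the site, and looser ones can be seen bound. In both cases, preparation determines whether something present can be recognised.

**Worked case**

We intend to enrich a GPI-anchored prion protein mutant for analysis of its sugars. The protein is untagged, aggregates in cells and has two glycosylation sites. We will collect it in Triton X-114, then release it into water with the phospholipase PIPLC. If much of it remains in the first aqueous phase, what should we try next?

Detergent recognises the lipid as the antibodies recognise their sites. Aggregation probably hides that lipid, much as neighbouring subunits would. Dismissing the aqueous material as anchorless would therefore sacrifice good protein and could bias the sugar analysis.

The match ends at the remedy. The parasite stain needs gentler handling, whereas this protein needs unfolding, which sugar analysis tolerates. Treat fresh lysate with 3 M guanidine for 45 minutes before the first separation, and nearly all the mutant should enter detergent.

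Release then requires removing the guanidine, since PIPLC does not work at about 0.5 M. Dilute to that concentration with Triton X-114 buffer, separate at 37°C, and draw off the aqueous phase completely. Add 550 µL of 0.1% detergent per 50 µL of detergent phase, giving roughly 0.04 M, and only then add PIPLC.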